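The gentamicin protection assay ranks bacteria by how well they survive inside macrophages, while an antibiotic kills any outside. An isolate that often exits alive dies in the medium and seems efficiently cleared, even when macrophage viability looks normal. An inside count cannot reveal what has left.

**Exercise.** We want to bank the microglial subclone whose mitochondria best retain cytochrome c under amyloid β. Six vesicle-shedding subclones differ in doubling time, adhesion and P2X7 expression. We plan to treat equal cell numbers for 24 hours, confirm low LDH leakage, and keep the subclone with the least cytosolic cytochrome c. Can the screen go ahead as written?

**Solution.** Candidates are ranked on an internal pool whose outflow may vary, and such rankings confuse rapid departure with scarcity. Cytochrome c matches the escaping bacteria, and LDH matches the reassuring viability test. We might bank a subclone that releases plenty and disposes of it quickly.

Revise the screen. Amyloid-treated microglia appear to export cytochrome c in microvesicles, with loading dependent on P2X7, so cytosol can rank lines backwards. Give every subclone an untreated control, normalise mitochondrial cytochrome c to VDAC, and select the smallest percentage loss. Regardless of LDH, remove cells from the medium at 800 × g and collect vesicles at 10,000 × g. Blot equal cell equivalents to see whether cytosolic and vesicular gains account for the loss.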